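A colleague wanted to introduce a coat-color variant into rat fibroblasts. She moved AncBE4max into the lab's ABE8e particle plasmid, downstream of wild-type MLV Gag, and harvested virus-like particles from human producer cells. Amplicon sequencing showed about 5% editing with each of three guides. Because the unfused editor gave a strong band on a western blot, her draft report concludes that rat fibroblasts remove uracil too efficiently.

The repair explanation is premature. Her blot omits Gag, whose native coding sequence can limit the fusion's supply, a weakness that fast ABE8e may conceal. She should optimize only the fusion's Gag codons for the human producers, keeping the amino acids and helper unchanged. This can roughly double packaged editor, although the benefit in rat cells needs checking. She should then compare parallel preparations for editor-to-p30 ratio and matched-dose editing with each guide. If both increase, supply was limiting. If cargo increases alone, repair becomes one reasonable suspect.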